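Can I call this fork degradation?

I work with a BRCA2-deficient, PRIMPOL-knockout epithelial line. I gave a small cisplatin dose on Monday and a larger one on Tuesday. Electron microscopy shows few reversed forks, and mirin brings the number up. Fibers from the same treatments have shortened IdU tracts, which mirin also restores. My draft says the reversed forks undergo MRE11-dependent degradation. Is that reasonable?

Yes, that is the appropriate reading of your data.

Mirin rescue becomes ambiguous when PRIMPOL repriming is competing strongly with reversal, as can happen after a pre-dose. In such cells, reversed forks may be scarce because few ever form. Mirin suppresses the detectable gaps behind those forks and might push them toward reversal, so a higher count could be mistaken for protection.

Your cells have no PRIMPOL. Monday's dose cannot have increased PRIMPOL repriming, and there is no such pool of forks for mirin to redirect. Your fibers also show loss of nascent DNA under the conditions used for microscopy, and the same inhibitor rescues both readouts. That is the expected pattern when forks reverse and MRE11 attacks their unprotected arms.

Go ahead and present the reversal frequencies beside the tract lengths, with your usual vehicle controls and variation between biological replicates. A suitable sentence would be: "Mirin restored both reversed-fork frequency and nascent tract length, supporting MRE11-dependent degradation of reversed forks."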